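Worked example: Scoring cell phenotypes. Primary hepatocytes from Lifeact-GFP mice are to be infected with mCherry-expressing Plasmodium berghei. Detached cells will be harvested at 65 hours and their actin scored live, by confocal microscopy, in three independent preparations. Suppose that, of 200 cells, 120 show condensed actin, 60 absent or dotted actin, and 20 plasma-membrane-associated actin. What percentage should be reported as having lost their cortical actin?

Let's start with what the score measures. Lifeact-GFP was developed for living cells that keep making and retaining a small, reversibly binding probe. Reading a missing rim as a missing cortex assumes that the probe is present and able to bind. Our detached hepatocytes are dying cells packed with merozoites, so we should ask whether they could have lost the reporter while keeping the cortex.

For the 120 cells with condensed actin, we have an internal check. The probe is there and labels actin, but that actin is no longer at the periphery. The 20 cells with a membrane-associated signal show that a cortex can be seen in this preparation. Only the completely dark members of the 60 absent or dotted cells are open to doubt, since dots also demonstrate retained probe. Detached cells normally keep their plasma membrane intact for a time, GFP is fairly stable, and live imaging avoids extraction during fixation. Wholesale reporter loss is therefore an unlikely explanation for that group in a fresh harvest, and phalloidin staining of an aliquot could confirm this.

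We might also wonder whether rounding up is enough to erase the rim. Ordinary rounded cells retain a prominent actin cortex, however, and a confocal section through the middle shows it well, so shape alone should not put cells into either loss category.

Now we can add up. Both condensed actin and absent or dotted actin represent loss from the cortex, giving (120 + 60)/200. We should report that 90% of detached cells had lost their cortical actin, as scored by Lifeact-GFP, with the breakdown of 60% condensed, 30% absent or dotted, and 10% still membrane-associated. That figure applies to the detached infected cells harvested at 65 hours.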